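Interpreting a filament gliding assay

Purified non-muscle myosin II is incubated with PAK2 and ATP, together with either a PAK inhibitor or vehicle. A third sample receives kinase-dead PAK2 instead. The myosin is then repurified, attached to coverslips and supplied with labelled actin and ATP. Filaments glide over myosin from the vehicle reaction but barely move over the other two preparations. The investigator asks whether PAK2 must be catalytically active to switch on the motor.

A hasty verdict of "inconclusive" would discard a sound result. Agreement between inhibitor and mutant is suspect in fibroblasts, where inactive PAK appears to scaffold excess PI3K signalling. That effect varies between laboratories, and cell users should check it through phospho-AKT, cortactin rings and PI3K co-inhibition. Here, however, isolated myosin moves actin on glass, with no PI3K pathway to stimulate.

Compare gliding speeds across independent preparations at equal myosin density, and confirm light-chain phosphorylation. If both fall with drug and mutant, conclude that activation by PAK2 requires catalysis.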